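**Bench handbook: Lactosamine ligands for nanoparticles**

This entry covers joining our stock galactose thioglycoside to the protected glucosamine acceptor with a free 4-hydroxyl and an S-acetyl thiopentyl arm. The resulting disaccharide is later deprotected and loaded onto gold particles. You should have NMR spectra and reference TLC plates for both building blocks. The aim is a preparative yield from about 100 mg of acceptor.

1. Keep the acceptor out initially. Its thioester probably intercepts promoter, and premixing can nearly abolish coupling.
2. Activate the donor in dry dichloromethane over sieves at −78 °C with AgOTf (3 equivalents), then p-TolSCl (1.0). Extra p-TolSCl would endanger the arm.
3. Wait for donor disappearance on TLC, which indicates that the promoter is spent.
4. Now add acceptor (0.9 equivalent) and warm to −20 °C to couple. Yields can reach about 70%.
5. Rehearse on a small batch, checking mass and NMR, because this remedy is not widely tested.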